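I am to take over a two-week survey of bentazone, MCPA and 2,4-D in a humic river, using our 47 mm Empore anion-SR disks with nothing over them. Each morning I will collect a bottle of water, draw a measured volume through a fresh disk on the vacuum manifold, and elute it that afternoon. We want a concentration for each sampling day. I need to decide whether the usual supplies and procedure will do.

Bare anion-exchange disks, river water and two weeks together make me think about durability. When these disks are left soaking as passive samplers, they can start to weaken at around the one-week mark, at least going by limited, informal laboratory experience. For that kind of exposure I would put a 0.2 µm polyethersulphone membrane in front of each one.

But how long does any one of my disks spend in river water? It is only as long as one bottle takes to pass through. The fortnight is the length of the survey, and every disk is conditioned, loaded and eluted within a working day. Prolonged immersion never comes into it, so I have no reason to add protective covers or run a durability test.

What I need is ordinary extraction practice. I'll keep each disk wet after conditioning, record the sample volume, and include blanks and spiked river water to check recovery. Concentration will be the recovered mass divided by the volume extracted. I'm going ahead with bare disks and the usual procedure.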